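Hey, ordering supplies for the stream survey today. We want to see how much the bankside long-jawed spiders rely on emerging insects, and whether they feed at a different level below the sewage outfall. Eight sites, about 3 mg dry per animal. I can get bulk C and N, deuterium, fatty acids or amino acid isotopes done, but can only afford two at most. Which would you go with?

I'd go with bulk C and N plus amino acid δ15N. Bulk gives you cheap replication for the diet estimate. Amino acids handle trophic level, because sewage often shifts baseline δ15N enough to mimic a whole trophic step, and phenylalanine tracks that shift within the spider.

Here's how I'd set it up:

1. Collect 8 to 10 spiders per site, of similar size and within a couple of metres of the water, over the same week or two.
2. Take three to five pooled samples each of emerging adults and terrestrial insects at every site, since the sources will change below the outfall. Keep the main taxa separate.
3. Freeze them, dry at 50 to 60 °C and grind. Use 0.5 to 1 mg for bulk and keep the remaining 2 mg for amino acids. That can be tight, so confirm the lab's minimum today and pool two or three spiders if needed.
4. Run bulk first, then send three to five spiders per site for amino acids, with aquatic grazers and terrestrial herbivores from above and below the outfall.

When you calculate trophic position, weight beta (the producer's Glu minus Phe) by the algal share of the diet, counting aquatic prey fed on leaf litter as terrestrial. The usual algal and land plant values differ by about 1.5 trophic levels, so a diet shift could otherwise look like a change in level. Spiders also appear to add only about 1.9‰ to Glu minus Phe instead of the usual 7.6‰, so use TP = 2 + (Glu − Phe − β − 1.9) / 7.6 and check that they land about one level above their prey. This raises them all by 0.75 without changing your site comparison.

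The main risk is that aquatic and terrestrial prey overlap in δ13C, so pilot a few if you can. If they overlap and reliance is your priority, choose bulk plus deuterium, which often separates algae from leaves much better, and use local prey as your trophic baseline. Fatty acids are the better choice only if you care about food quality, such as omega-3 transfer.

For today's order, get about 250 tin capsules (5 × 9 mm), 96-well trays, a similar number of vials, desiccant, and netting for two or three emergence traps per site. Add silver capsules if deuterium is a possibility.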